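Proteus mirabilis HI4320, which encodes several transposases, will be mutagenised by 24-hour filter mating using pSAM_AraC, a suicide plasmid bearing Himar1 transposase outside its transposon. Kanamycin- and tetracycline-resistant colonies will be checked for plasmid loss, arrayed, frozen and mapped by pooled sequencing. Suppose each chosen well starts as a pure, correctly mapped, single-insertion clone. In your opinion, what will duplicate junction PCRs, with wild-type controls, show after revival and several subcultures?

Both PCR replicates should give the predicted junction product from each mutant, with none from wild type. Himar1 needs its transposase to move, and that gene is lost with the suicide plasmid.

Could the resident transposases substitute? They would have to recognise and cut the mariner inverted repeats, but transposases are specific for their own element's ends, and the native bacterial elements have different ones. A native element could independently disrupt a particular junction, but that is far too rare to matter over several subcultures.

The insertions should therefore remain at their mapped sites, and the revived clones should give the same junction bands as the original stocks.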